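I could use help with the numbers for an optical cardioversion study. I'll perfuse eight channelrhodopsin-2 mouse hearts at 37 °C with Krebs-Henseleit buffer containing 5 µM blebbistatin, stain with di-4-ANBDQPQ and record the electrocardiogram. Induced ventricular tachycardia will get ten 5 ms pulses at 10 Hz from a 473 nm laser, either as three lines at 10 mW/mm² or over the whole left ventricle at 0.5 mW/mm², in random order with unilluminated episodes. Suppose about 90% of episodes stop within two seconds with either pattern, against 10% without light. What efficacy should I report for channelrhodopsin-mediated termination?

Your unilluminated episodes account for spontaneous termination, but they cannot show whether light acts through something other than channelrhodopsin. If the attribution were wrong, that is where the error would lie.

Heating is the first candidate. Ten 5 ms pulses give 50 ms of illumination, delivering 0.5 mJ/mm² along the lines and 0.025 mJ/mm² with whole-ventricle light. Assuming absorption within roughly 0.3 mm and a heat capacity of about 4 mJ/mm³ per degree, the rises are roughly 0.4 °C and 0.02 °C before any cooling. Thermal interruption of tachycardia would plausibly need several degrees. Equal success at a twentyfold lower irradiance also argues against heat, while both intensities can activate channelrhodopsin-2.

Photochemistry is the other candidate, since blue light can inactivate blebbistatin and generate toxic products, and voltage dyes can cause photodynamic damage. These effects generally need much larger cumulative exposures than your brief trains, and perfusion continually replaces the blebbistatin. Your dye is also designed for red excitation. Any damage should build up over the experiment, which would hardly explain prompt, repeatable termination against a 10% rate in randomly interspersed dark episodes. Local return of contraction could disturb the optical traces, but the electrocardiogram gives you an independent endpoint. Illuminating opsin-negative hearts would formally confirm the mechanism, though there is little reason to expect termination above background in them.

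You can report about 90% termination within two seconds for each pattern, against 10% without light, and reasonably attribute the difference to channelrhodopsin. That is an absolute increase of about 80 percentage points. If you want a background-corrected efficacy, it is (90 − 10)/(100 − 10), or about 89% of episodes that would otherwise have continued. Give the episode counts and results for each of the eight hearts, and describe the patterns as similarly effective at the irradiances tested.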